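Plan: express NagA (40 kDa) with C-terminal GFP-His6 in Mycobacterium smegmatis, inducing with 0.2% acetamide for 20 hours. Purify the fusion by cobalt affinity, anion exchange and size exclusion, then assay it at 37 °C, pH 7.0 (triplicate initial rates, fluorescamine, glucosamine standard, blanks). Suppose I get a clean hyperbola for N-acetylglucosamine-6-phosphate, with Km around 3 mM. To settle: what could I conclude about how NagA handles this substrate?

The rates are calibrated against glucosamine, whereas the enzyme makes glucosamine-6-phosphate. The two amines need not give the same fluorescence with fluorescamine, because the phosphate can alter amine reactivity and adduct yield. Blanks remove background but cannot correct this difference. However, within the linear range, it multiplies every rate by the same factor. A response 30% lower would make Vmax and kcat 30% too low while leaving the curve's shape and Km unchanged. Distorting Km would require the response to vary with substrate concentration, for example through a pH shift. That is unlikely in a well-buffered assay, and the acetylated substrate has no primary amine to compete for reagent.

The other difference is that the measured protein carries about 28 kDa of GFP and tag, while the conclusion concerns NagA itself. The tag could hinder folding or substrate access. Yet GFP usually folds as a separate domain, size exclusion removes aggregates, and any inactive molecules remaining would lower the apparent kcat without moving Km. Changing the interpretation would require the tag to shift Km severalfold in the active molecules. A clean hyperbola cannot exclude this, but nothing here suggests it, and a millimolar Km is plausible for an enzyme acting on a sugar phosphate.

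The supported conclusion is that NagA, assayed as this fusion, deacetylates N-acetylglucosamine-6-phosphate with Michaelis–Menten kinetics at 37 °C and pH 7.0, reaching half its maximal rate at about 3 mM. There is no evident cooperativity or substrate inhibition over the range tested. The Km is not necessarily a binding constant, and substrate preference would require comparison with other substrates. Any kcat should use the fusion mass of roughly 68 kDa and be stated as calibrated against glucosamine, unless a glucosamine-6-phosphate standard confirms an equal response.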